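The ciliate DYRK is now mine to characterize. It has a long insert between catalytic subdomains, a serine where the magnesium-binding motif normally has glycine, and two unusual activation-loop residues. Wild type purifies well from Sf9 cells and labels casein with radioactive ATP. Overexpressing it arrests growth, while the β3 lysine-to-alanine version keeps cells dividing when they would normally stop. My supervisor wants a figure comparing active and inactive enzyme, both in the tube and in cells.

I cannot label the lysine mutant inactive yet. With a core this unusual, it could give anything from background to half of wild type or more, even while acting as a dominant negative. Far weaker mutants might leave cells unaffected. There is too little evidence to predict which applies here.

So I will build a panel now, adding activation-loop tyrosine-to-phenylalanine, changes at both unusual loop residues and a catalytic-aspartate substitution. Serine-to-glycine belongs there too, since restoring consensus can reduce activity.

After a casein time course establishes linear conditions, I will assay equal amounts of every protein together with a mock purification. I want one unsaturated exposure, a shared linear axis and enough replicates to distinguish half from full activity. Each percentage is 100 × (mutant − mock) / (wild type − mock). The inactive control will be a well-behaved protein near background.

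The figure will align activity, expression and phenotype. I will measure transgene and total RNA, plus protein if possible, and check viability so that toxicity cannot pass for arrest. Any residual activity needs confirming once we have a native substrate.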